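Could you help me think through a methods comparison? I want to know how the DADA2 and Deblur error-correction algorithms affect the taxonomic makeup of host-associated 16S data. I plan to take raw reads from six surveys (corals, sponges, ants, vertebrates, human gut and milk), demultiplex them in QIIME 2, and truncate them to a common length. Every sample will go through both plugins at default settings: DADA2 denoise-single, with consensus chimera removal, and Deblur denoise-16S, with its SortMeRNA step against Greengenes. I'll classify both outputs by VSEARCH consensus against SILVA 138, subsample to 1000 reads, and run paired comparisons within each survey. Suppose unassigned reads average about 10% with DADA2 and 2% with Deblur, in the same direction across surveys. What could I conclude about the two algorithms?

The gap amounts to about 100 versus 20 unassigned reads per 1000. Could residual sequencing errors supply those 80 reads? At a rough error rate of 0.1 to 1%, a 150-base read carries zero to two errors, whereas falling below VSEARCH's default 80% identity threshold takes about 30 differences. Error correction is therefore an order of magnitude too subtle, except for borderline sequences. Differences in chimera and rare-variant removal could contribute, but most such sequences still classify at least as Bacteria.

The larger asymmetry is that Deblur's SortMeRNA step discards sequences that insufficiently resemble Greengenes, while DADA2 has no reference filter. Although permissive, that screen targets the same reads that SILVA would leave unassigned, including divergent host mitochondrial rRNA and off-target host amplicons. These can readily make up a tenth of a host-associated library. Removing about 82 of the 100 unassigned reads leaves 18 in 918, or 2%, reproducing the entire result. Subsampling hides the loss, and agreement across surveys is expected because all pass through the same filter.

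The result would show that the default pipelines retain different material, most likely because of Deblur's reference filter. It would not show that Deblur corrects errors better. To compare the algorithms, apply the same SortMeRNA screen to the DADA2 output, or use standalone Deblur's output from before that screen, and match abundance cutoffs before subsampling. Also check the DADA2-only unassigned sequences against host and mitochondrial references. Most of the gap should disappear once filtering is matched.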